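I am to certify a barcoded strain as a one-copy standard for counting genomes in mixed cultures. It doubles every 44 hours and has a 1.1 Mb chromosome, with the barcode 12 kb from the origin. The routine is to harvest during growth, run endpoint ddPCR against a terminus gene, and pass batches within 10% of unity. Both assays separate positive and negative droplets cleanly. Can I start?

Unequal amplification efficiency is the obvious objection, but cleanly separated endpoint droplets make modest differences unimportant.

The tolerance is less secure. It seems generous only if I estimate chromosome-copying time from fork speeds in other bacteria, and a rule fitted to one group makes outsiders seem to belong to it. Dual-energy CT does this when it gives calcium the body-size correction appropriate to iodine, and so corrects too much.

My imported speed would finish this little chromosome in minutes, leaving barcode and terminus almost equally common. But their ratio is 2 raised to approximately the replication time divided by the doubling time. If copying occupies half the cycle, that is about 1.4, and I would fail perfectly good batches.

I cannot dismiss the bias because doubling takes 44 hours. In this organism a single origin-proximal copy can read 1.3–1.7 against the terminus, probably because the forks are slow as well. Before starting, I will add a single-copy reference within 10 kb of the barcode, outside the homology arms and absent from the vector, and certify on barcode/neighbour. Replicate wild-type cultures at the same stage will set the limits, using native site/neighbour, provisionally 1.0–1.2. I will also measure neighbour/terminus in wild type and in each batch, so that the positional bias is recorded for every extract.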